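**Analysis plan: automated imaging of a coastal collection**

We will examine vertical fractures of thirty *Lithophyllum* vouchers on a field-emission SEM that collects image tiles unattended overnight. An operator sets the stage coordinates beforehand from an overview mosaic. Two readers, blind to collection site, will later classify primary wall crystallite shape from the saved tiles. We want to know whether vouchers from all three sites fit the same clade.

**1. Place the imaging coordinates on hypothallus.** This choice matters most because rhomboidal plates are most regular there. An evenly spaced grid would land mainly on perithallus, where crystallites often look ragged or granular, as they usually do in the epithallus. Both readers could then agree on the wrong type. The operator will therefore use the mosaic to locate the basal cells that grew directly on the substrate.

**2. Substitute secondary hypothallus where necessary.** If the base is lost or damaged, the operator will mark prostrate cells growing across the roof of a buried conceptacle, close to its pore canal.

**3. Center the tiles on boundaries between filaments.** Readers will assess only the outermost wall layer, whose crystallites lie parallel to the cell membrane. Radial secondary rods and the granular lumen lining do not count toward primary shape.

**4. Accept only face-on views.** Readers will look for thin, tightly packed rhomboids about 0.3–0.4 µm across, which may be stacked. Plates seen edge-on resemble rods tracing the cell outline.

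**5. Require agreement across several cells.** Every tile and score will keep its tissue label, and sites will be compared within one tissue. Perithallial granules will not count against hypothallial rhomboids.

**6. Use a fallback when no hypothallus exists.** We will image epithallial and meristem side walls. Vouchers showing only irregular grains there will remain undetermined.

**7. Limit the interpretation.** Rhomboidal primary plates plus radial secondary rods will support Lithophylloideae, while species names will need DNA or other characters. Published schemes use epithallial and meristem walls, and hypothallial rhomboids may not be unique to this clade.

Because the basis for this targeting is narrow and other laboratories report mixed outcomes, the operator must compare tissues in sequenced vouchers before starting the full run.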